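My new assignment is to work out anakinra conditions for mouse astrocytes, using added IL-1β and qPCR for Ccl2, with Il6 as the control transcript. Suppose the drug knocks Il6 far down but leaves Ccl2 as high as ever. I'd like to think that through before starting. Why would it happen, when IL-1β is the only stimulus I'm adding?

That split does occur in human proximal tubular cells: anakinra can lower IL-1β mRNA tenfold yet spare Fas. Fas saturates at low doses, so residual signaling is the likeliest reason, though an unblockable route remains possible. Seeing it in astrocytes wouldn't establish either cause.

I'd dilute IL-1β to find Ccl2's responsive range, then see whether higher, nontoxic anakinra doses block a fully inducing challenge covering our intended exposure, with vehicle and drug-only controls. I'll approve a dose only if Ccl2 itself returns near baseline.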